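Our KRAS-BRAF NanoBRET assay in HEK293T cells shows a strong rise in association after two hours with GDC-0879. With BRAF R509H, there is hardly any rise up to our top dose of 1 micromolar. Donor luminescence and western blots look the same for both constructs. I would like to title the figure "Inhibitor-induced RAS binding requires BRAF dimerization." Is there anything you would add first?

Hold that title until you have measured GDC-0879 binding to R509H. The mutation itself can weaken type I inhibitor binding roughly fivefold while sparing type II binding, so equally expressed proteins may carry unequal amounts of drug. That estimate rests on a few inhibitors and an engineered domain. It cannot correct your curve, and it may not explain the whole loss.

Run TR-FRET tracer displacement on both purified kinase domains, with protein well below the IC50. Determine each domain's tracer Kd and calculate Ki = IC50 / (1 + [tracer]/tracer Kd). If the mutant binds more weakly, extend your titration correspondingly beyond 1 micromolar. Measure BRAF dimerization by BRET at the same doses, then compare raw amplitudes and the fold changes in Ki and both EC50 values.

Your title needs dimers to disappear while binding is preserved, or while both proteins are demonstrably saturated. Higher basal association with dimer-enhancing E586K would support only a contribution. Failing those controls, write "R509H reduces GDC-0879-induced KRAS-BRAF association" and call the requirement unresolved.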